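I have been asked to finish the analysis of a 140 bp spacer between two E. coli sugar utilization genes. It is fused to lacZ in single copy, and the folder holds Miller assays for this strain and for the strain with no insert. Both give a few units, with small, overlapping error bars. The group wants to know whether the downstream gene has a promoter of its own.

Most people would subtract the no-insert reading, get nothing, and answer no. But that assumes the spacer leaves the background alone. If it blocks some upstream read-through, its own background is lower, and a weak promoter could make up the gap exactly. Extra cultures would only sharpen the wrong comparison.

What I need is this same spacer with its promoters dead. I will look for −10 elements on both strands, using mapped starts if possible, and change the −11 adenine of each sigma-70 candidate to thymine, keeping length and junctions identical. If several face lacZ, I need the single mutants and one lacking them all, which will be my baseline.

I will assay these alongside both existing strains, in the same host and medium, and subtract the fully inactivated mean from the intact mean. A reproducible drop means activity, which I can check by looking for an in vitro transcript that the mutation abolishes. No drop means none detected from those elements under these conditions. For today, my answer is that weak activity is unresolved.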